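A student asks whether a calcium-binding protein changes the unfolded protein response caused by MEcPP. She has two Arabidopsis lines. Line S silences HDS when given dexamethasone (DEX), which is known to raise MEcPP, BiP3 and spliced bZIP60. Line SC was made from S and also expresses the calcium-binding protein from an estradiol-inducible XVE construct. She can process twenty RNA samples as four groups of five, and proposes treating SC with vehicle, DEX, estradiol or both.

**Question 1. Suppose the markers were lower with both inducers than with DEX, while silencing and MEcPP were equal. Would that show that the protein relieves stress?**

No. β-estradiol is capable of reducing these markers in MEcPP-accumulating plants that lack XVE entirely, with no change in silencing or metabolite level. In SC, hormone and protein arrive together, so either could explain the decrease. The hormone could also conceal a protein that intensifies the response.

**Question 2. How should she use her twenty samples?**

All should receive DEX. Groups 1 and 2 are S with estradiol's vehicle and with estradiol, and groups 3 and 4 are SC with those same treatments. Group 2 outranks an unstressed baseline because the response to DEX is already known, whereas estradiol's influence on it is not. An empty-vector derivative could stand in for S and would control for XVE activity as well.

She should handle the groups together with equal doses and timing. Estradiol should be withheld until after germination to prevent stunting, then given at the minimum dose and duration that reliably yield protein. She gives up measuring induction over baseline and the protein's effect without stress until there is room for vehicle-only and estradiol-only groups.

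**Question 3. How should she analyze and interpret the measurements?**

She first confirms similar silencing across groups and compares groups 1 and 3, where a difference would suggest leakiness or an insertion effect. With y = Ct(reference) − Ct(marker) for each sample, and group means y1 to y4, the log2 effects are:

Estradiol effect = y2 − y1

Protein effect = (y4 − y3) − (y2 − y1)

The second is the genotype × estradiol interaction, which she tests by two-way ANOVA and reports with a confidence interval. Equal decreases in S and SC point to the hormone. Near-total suppression, or a need for long exposure, calls for comparing independent constitutive overexpressors with S.

Support for this estradiol effect is still thin, and its dependence on dose is unknown, so she should take its size from her own groups 1 and 2.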